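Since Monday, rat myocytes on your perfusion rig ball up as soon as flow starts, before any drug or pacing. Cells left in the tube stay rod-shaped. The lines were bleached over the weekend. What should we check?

Residual bleach is the best bet, since traces kill myocytes quickly. Replace the soft tubing if you can. Flush every reservoir, valve, heater and the chamber with deionized water for 20 to 30 minutes, working the valves to clear trapped liquid, then run fresh Tyrode's for ten minutes.

Before flushing, collect the first outflow from a line that has been standing. Put cells in three dishes containing that outflow, Tyrode's from the current bottle, and freshly made Tyrode's.

- If only the outflow kills them, the rig is contaminated. A low-range total chlorine strip can confirm bleach.
- If the current bottle kills them too, remake it, checking the calcium, pH (7.4) and osmolality (about 300 mOsm/kg).
- If all three kill them, suspect calcium intolerance, especially if the tube holds low-calcium buffer. Restore calcium through 0.2, 0.5 and 1 mM, allowing five to ten minutes per step. Check shared stocks if that fails.
- If none does, check for heater overshoot or a jet from a displaced inlet. Try room temperature at 1 mL/min.

Until the outflow is harmless, bypass the manifold with a new syringe and line. For routine cleaning, rinse thoroughly with water and drain the lines, and avoid long bleach soaks, which also corrode metal fittings.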